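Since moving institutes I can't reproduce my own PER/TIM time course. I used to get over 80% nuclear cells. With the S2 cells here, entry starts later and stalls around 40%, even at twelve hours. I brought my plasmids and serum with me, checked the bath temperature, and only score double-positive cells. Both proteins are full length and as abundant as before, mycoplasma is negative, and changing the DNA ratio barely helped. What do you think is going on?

My best bet is that the local cells have too little importin α1. It binds TIM, which carries PER into the nucleus, and its level seems to vary between S2 stocks, so a subline could make normal amounts of both yet import them late and incompletely. Co-transfect full-length importin α1 or empty vector and repeat the time course, blotting for endogenous importin α1 if you can. Earlier, fuller entry would mean import capacity is limiting, so don't read the extra lag as clock timing. Stocks could also differ in the kinases and phosphatases that regulate entry, including SGG, CK2 and DBT.

Ask your old lab for a vial, give it a few passages to recover, and run both stocks side by side with the same medium and transfection mix, scoring every two hours up to twelve.

- If only the old cells work, it's the local stock. Switch, and freeze plenty of early-passage vials.
- If both are slow, suspect the base medium or culture conditions. Try your previous formulation and supplier, with log-phase cells at your old density. Also put a thermometer beside the plates, since checking the bath won't reveal a cool incubator.
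- If both work, the local culture was probably overgrown or stressed before.

If you can't get your old cells, try an early-passage thaw or fresh stock from the DGRC. If importin rescues entry, you can instead add a fixed amount routinely, keeping matched wells without it since excess might hide subtle defects. Otherwise, look at your existing blots for PER's gradual mobility shift. A weaker shift than before would support altered phosphorylation, and make modest SGG coexpression worth trying if you must use this line.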